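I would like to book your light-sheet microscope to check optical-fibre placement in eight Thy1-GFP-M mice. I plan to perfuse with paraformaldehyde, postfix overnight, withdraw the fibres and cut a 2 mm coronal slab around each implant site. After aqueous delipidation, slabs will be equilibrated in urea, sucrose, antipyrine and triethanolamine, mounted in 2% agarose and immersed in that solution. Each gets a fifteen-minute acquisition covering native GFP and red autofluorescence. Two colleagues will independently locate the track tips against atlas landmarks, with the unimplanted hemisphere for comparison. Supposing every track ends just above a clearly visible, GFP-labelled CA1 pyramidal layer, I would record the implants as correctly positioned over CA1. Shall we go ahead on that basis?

Two things have to reach the final image: the hole left by the fibre, and the GFP marking the layer beneath it. The hole could close or tear on withdrawal, but we fix overnight with the fibre in place, so its walls are crosslinked before anything moves. Its tip could be lost at slicing, but a 2 mm slab leaves a generous margin around a fibre roughly a few tenths of a millimetre wide. Once filled with clearing solution, the track may be invisible by eye, yet it should still appear as a dark channel or bright rim in red autofluorescence. Its straight course from the surface, and the comparison with the other hemisphere, help us distinguish it from a vessel.

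The GFP could wash out or be quenched. However, fixation anchors it, aqueous delipidation avoids solvent dehydration, and triethanolamine keeps the medium alkaline, which favours fluorescence. Urea in such mixtures generally leaves GFP folded, and fifteen minutes of light-sheet imaging should bleach little. Labelling in this line is sparse, but our reading already requires a clearly visible pyramidal layer.

Then we turn the image into a position. Clearing can swell or shrink the slab, which would matter if we were quoting distances in the living brain. Here the track and hippocampus deform together, so a tip above the layer stays above it. A refractive mismatch at the agarose could blur the image, but we would see that, and it would hardly reverse the order of neighbouring structures. Atlas landmarks then tell us that the layer belongs to CA1 rather than an adjacent field.

None of these risks seems likely to produce a false placement, so I am fairly confident we should go ahead as planned. If the tracks end where you describe, recording the implants as correctly positioned over CA1 is justified.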